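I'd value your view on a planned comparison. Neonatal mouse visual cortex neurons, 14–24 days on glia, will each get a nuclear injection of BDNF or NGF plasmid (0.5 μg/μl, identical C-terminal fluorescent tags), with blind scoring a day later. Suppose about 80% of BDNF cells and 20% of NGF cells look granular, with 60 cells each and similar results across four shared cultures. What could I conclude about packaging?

Let's start with what a granular pattern relies on. Reading puncta as secretory granules comes largely from endocrine cells, which have a regulated pathway that concentrates cargo into bright spots. Do our neurons have that? After two to three weeks on glia they should, since cortical neurons make dense-core vesicles, and their thin processes make puncta easy to see.

Next, we need sorting to survive overexpression. Nuclear injection can deliver enough plasmid to saturate it and make cells look diffuse. To explain 48 granular cells against 12, however, NGF would have to be consistently expressed much more strongly. With matched doses, tags and timing, that seems unlikely to account for the whole gap, and we can check by comparing cells of similar brightness.

We also need puncta to represent packaged protein, whereas endosomes or aggregates can look similar. That limits how firmly we name the compartment, but it is a less natural explanation given BDNF's established regulated secretion.

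We can therefore conclude that tagged BDNF is packaged into granule-like compartments much more readily than tagged NGF in these neurons, consistent with preferential sorting to the regulated pathway. The fourfold difference describes the proportion of cells, and NGF is not wholly excluded. Claiming regulated release would additionally need a depolarization experiment, ideally with a granule marker.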